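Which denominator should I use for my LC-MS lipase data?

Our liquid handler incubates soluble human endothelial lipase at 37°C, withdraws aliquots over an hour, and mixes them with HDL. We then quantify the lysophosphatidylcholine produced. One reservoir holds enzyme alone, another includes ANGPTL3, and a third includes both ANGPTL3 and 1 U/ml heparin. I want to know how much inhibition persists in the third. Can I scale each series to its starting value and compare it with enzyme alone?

Best answer: You need a fourth reservoir holding enzyme plus heparin. Although that dose prevents ANGPTL3 inhibition, it also makes the soluble enzyme lose activity roughly 1.7 times faster. Scaling to the starting value leaves that rate difference intact, so you would blame ANGPTL3 for heparin's effect, whatever your detector.

At each withdrawal time, use background-corrected product to calculate 1 − (heparin plus ANGPTL3 / heparin only). Complete protection gives overlapping heparin curves, both falling faster than enzyme alone. The rate estimate is not widely replicated, so let your new series establish it for your system.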